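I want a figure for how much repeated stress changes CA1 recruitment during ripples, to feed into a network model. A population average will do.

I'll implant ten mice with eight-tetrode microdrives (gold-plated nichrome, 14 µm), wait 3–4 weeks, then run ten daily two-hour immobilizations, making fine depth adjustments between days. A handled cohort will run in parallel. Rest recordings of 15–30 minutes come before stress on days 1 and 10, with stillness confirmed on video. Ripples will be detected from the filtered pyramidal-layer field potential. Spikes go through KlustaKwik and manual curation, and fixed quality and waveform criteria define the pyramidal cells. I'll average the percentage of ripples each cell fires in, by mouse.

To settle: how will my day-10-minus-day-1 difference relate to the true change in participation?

Participation is calculated per cell and averaged by mouse, so I don't need the same neurons on both days, only comparable samples. At very roughly 0.2–1 ripples per second of stillness, each session should supply hundreds of events. With perhaps a few dozen cells per mouse, most uncertainty will come from cell sampling and differences between animals.

Could declining recording quality mimic reduced participation? Accepted cells would have to lose systematically more spikes on day 10. By 3–4 weeks, the acute tissue response has largely settled, and depth adjustments keep the tetrodes in the layer. The same quality criteria apply on both days, so a fading tetrode should mainly yield fewer accepted cells, costing precision more than shifting the mean. Any remaining drift with implant age should also appear in the handled cohort, as would habituation to recording. There is little room for it to pass as a stress effect.

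Both recordings are made during confirmed stillness and before that day's immobilization, so the comparison captures the lasting effect of nine sessions, without the acute response to the tenth.

My day-10-minus-day-1 difference should therefore track the true population change in both direction and approximate size, within sampling error. For the model, I'll use the mean change in stressed mice minus that in handled mice, in percentage points, with a confidence interval calculated across animals.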